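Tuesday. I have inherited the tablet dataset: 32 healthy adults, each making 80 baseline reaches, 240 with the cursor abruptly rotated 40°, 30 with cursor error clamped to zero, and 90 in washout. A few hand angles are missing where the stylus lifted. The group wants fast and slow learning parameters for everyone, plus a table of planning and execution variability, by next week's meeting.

My biggest decision is whether planning noise can change. It appears to grow with the fast state, and holding it fixed could inflate execution variance by roughly half and hide most fast planning variance. The mean curves would give me no warning.

I'll take slow and fast states x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ, diagonal retention A, error sensitivities b and required compensation u. Hand angle y follows:

```
y = cᵀx + v, Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
Feedback: F = A − bcᵀ, g = (q−1)b
Clamp: F = A, g = qb, u = 0
```

I'll bound q, the anticipated fraction of execution noise, between zero and one. Then I'll maximize each person's likelihood with this Kalman filter, whose predicted mean and covariance are m and P:

```
S = cᵀPc + σ²; y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Inside Q, x_f² becomes m_f² + P_ff. Stylus lifts get K = 0 and no likelihood term.

This structure has only modest support, so I'll compare AIC against two κ = 0 versions, one with constant execution variance and one with σ² + λ²(previous error)².

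The sharper test uses data minus each person's noise-free trajectory, rather than filter innovations. I'll compute variance and lag-one autocovariance in moving 21-trial windows, average across people, and process simulations from all three models identically. Either varying source raises early variance. However, planning noise carries over and lifts autocovariance, while execution noise triggers opposite corrections and depresses it. Error-dependent execution noise also predicts a strong variance spike at washout.

If scaling holds, my table gets σ², s², κ, q and trial-averaged fast planning variance, which may include deliberate re-aiming. I'll skip a steady-state planning percentage because the share keeps changing. Finally, I'll simulate and refit under each model to gauge precision and bias.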